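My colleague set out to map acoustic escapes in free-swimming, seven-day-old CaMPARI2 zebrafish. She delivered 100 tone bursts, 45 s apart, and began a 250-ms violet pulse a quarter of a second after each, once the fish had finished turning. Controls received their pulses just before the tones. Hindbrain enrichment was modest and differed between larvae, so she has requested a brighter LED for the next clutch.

Change the timing before buying more light. Start the same pulse 750 ms after each tone, keeping the dose and controls unchanged. Although the escape ends within 200 ms, CaMPARI2 tends to label best with onsets around 500-750 ms, probably because calcium and the convertible state develop slowly. Starting at 250 ms invites the weak, uneven labeling she describes. Experience varies between laboratories, so she should check 250, 500, 750 and 1,000 ms in about ten fish each, keeping whichever enriches preselected auditory regions strongly and consistently.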